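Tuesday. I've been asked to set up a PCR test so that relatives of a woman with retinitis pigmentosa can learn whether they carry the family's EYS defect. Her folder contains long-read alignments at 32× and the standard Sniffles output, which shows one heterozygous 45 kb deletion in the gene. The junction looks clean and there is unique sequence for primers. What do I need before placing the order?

Her genotype is undetermined until I check depth. Default Sniffles can get this deletion right and filter out a larger one on her other allele, so my test could falsely reassure relatives. I'll plot binned coverage over EYS and a few megabases either side, reading copy number as twice local depth over the diploid baseline. Rerunning with `--long-del-coverage 1.5` may recover a second deletion, which I'd verify against depth and junction reads. For large gains I'll rely on the plot, since tuning and realignment can leave them uncalled. The primers can wait.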